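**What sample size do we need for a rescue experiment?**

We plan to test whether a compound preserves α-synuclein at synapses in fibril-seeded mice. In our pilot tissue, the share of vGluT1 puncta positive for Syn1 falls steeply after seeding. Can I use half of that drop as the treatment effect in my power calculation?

**Best answer:** First restain adjacent control and seeded pilot sections with vGluT1 and a C-terminal α-synuclein antibody. Aggregation may block Syn1's binding site (91–99), and its drop in positive puncta can be severalfold larger, which could leave your experiment badly underpowered for real rescue. Evidence for that mechanism is slim, so compare the stains yourself. Calculate 100 × (1 − seeded intensity / control intensity) from animal means for each. If both show loss, base the sample size on half the smaller loss and its between-mouse variation, and keep both antibodies in the main experiment.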